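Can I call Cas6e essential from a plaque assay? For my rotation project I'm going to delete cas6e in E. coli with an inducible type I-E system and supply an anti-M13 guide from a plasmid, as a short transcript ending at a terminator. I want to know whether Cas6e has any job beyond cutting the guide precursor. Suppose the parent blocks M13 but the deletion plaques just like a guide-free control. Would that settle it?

No. In this system, cells lacking Cas6e can show no protection against M13 and still reduce transformation by a target plasmid about tenfold. Plaquing misses that activity even though the intact system acts much more strongly on phage than on plasmids.

Keep your terminator-ended guide, since it needs no processing, and prepare three plasmids compatible with the guide plasmid. You need an empty vector, the vector carrying your protospacer with a functional PAM, and an escape version with one protospacer mutation that abolishes targeting.

Induce the cas genes in the deletion and the parent before making them competent. Electroporate 10 ng of each plasmid separately, select for it, and calculate colonies per microgram. Do this at least three times and compare the plasmids within each strain. Expect the parent to drop roughly 100-fold on the target. The escape plasmid rules out poor competence and nonspecific effects of the insert.

If the deletion shows a drop with the target alone, report that interference persists without Cas6e when guides are supplied independently of processing.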